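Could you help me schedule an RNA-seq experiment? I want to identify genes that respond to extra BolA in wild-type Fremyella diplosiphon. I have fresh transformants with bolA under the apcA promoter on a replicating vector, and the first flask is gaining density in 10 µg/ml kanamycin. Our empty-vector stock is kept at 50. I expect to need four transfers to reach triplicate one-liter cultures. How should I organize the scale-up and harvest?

Rising density like yours can come from cells that will lyse several transfers later, since early growth can exaggerate the sustainable dose about fourfold. Selection probably enriches high-copy cells until BolA becomes lethal, so your RNA could reflect dying cultures.

First, drop to 3.5 µg/ml, under a tenth of the control's dose, with a fallback at 2. Schedule several subcultures, centrifuging a sample each time. If the supernatant turns blue or pink, cells are lysing, so go lower. Once growth holds, scale up both strains at that dose, verify overexpression by immunoblot, and harvest at matched density.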